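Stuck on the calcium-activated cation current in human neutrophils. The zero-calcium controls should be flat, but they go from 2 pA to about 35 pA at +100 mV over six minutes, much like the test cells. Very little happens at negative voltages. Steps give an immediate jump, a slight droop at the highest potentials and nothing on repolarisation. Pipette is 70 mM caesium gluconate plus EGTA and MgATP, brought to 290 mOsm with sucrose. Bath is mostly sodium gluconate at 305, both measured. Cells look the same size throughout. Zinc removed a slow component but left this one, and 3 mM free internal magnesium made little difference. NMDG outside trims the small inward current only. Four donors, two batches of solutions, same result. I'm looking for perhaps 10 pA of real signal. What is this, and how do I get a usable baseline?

This is most likely the volume-regulated anion current, VRAC, activated by dialysis and amplified by the low ionic strength of your pipette solution. In neutrophils it opens without swelling, even in a slightly hypertonic bath like yours. Slow development, outward rectification and droop at strongly positive potentials all fit. Gluconate is somewhat permeant, so its entry, along with residual bath chloride, can carry the outward current.

The quickest test is to let the current develop in a zero-calcium cell, then replace bath gluconate with chloride, holding free divalents constant and using a 3 M KCl agar bridge to keep the reference stable. An anion current should grow markedly at +100 mV and reverse more negatively, whereas caesium efflux should barely change. Block by 10 to 20 µM DCPIB would support this.

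To fix it, replace the sucrose, which adds no ionic strength, with salt, bringing caesium gluconate to about 130 to 140 mM while staying near 290 mOsm. Match ionic strength between control and test internals, and recheck free calcium because gluconate binds it.

Even then, enough current can develop to obscure 10 pA, so keep a blocker in the bath throughout for both groups. Start with 100 µM NPPB, or use DCPIB. Either can affect cation channels, so check that your signal survives, ideally in amphotericin perforated patch. That configuration largely avoids VRAC and is also your fallback, but you would need an agonist or ionomycin to raise calcium, and the NADPH oxidase may activate spontaneously. Interleave a few zero-calcium cells with the old and new solutions on the same donor, following each for ten minutes, and repeat the chloride swap to check for incomplete block.

If the initial chloride swap does nothing, the next candidate is residual TRPM7, although your magnesium result argues against it. Try 10 to 30 µM NS8593 as a check. Proton current is unlikely given the zinc result and absent tails, but it probably was your slow component, so keep it suppressed. Bear in mind that zinc can also inhibit cation channels, including TRPM2.

For the real measurement, use the NMDG-sensitive inward current at −80 to −100 mV, where this contaminant is small. Compare calcium and control cells at the same time after break-in, because NMDG also reduces leak, and aim for control drift below about 2 pA there.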